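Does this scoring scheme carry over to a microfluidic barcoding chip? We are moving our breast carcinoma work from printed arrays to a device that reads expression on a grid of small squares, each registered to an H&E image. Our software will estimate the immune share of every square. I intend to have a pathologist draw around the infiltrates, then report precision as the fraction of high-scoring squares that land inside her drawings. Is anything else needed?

Best answer: You need a second reader. On breast cancer sections, a pathologist's drawings can leave out entire infiltrates, so correct detections are scored as false and precision comes out too low. Changing the instrument leaves that problem in place, because it lies in the reference.

Keep the drawn regions as positives. On each slide, pick the undrawn squares whose predicted immune share exceeds the upper quartile plus 1.5 times the interquartile range. Mix in equally many random other squares from that slide, plus squares from inside the drawings. Cut a 100 × 100 micron H&E crop around each.

Ask a different pathologist to grade infiltration as low, middle or high (1–3) without seeing the groups, predictions or drawings. Dense lymphocytes are recognizable on H&E, so this gives you an independent judgment. The random squares establish the background grade, and the drawn ones show what accepted infiltrates score.

Test whether your candidates outgrade the random squares with a one-sided Wilcoxon rank-sum test. Hold the precision figure until the grades return, and leave confirmed infiltrates out of the error count.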